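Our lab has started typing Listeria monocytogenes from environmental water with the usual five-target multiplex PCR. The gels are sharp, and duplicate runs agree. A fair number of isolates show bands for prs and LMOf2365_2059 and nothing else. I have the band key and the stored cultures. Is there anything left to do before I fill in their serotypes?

Calling them all 1/2b could hide both 4b and 1/2a isolates. Surface water harbours a 4b clone without LMOf2365_1900, and 1/2a strains that have dropped lmo0737 and acquired LMOf2365_2059. Each gives exactly your bands, however often you repeat the reaction, so you cannot even narrow the answer to 1/2b, 3b or 7. Sequence these isolates and infer serotype from their core-genome relatives of known serotype, or test cultures with complete O and H antiserum panels. Meanwhile, enter "PCR profile IIb, serotype unconfirmed."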